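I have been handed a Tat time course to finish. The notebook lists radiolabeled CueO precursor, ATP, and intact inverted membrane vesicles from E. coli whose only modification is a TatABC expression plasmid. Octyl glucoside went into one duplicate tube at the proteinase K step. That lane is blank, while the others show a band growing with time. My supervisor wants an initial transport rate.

Seeing octyl glucoside makes me check how the vesicles were made, because Tat membranes rebuilt from detergent need the glycolipid MPIase restored. Here the detergent only opened a control sample after transport. The working vesicles are native membranes with their MPIase still present, so I have nothing to add.

I will divide all protected CueO by input at each time, correct for loading, and fit the early linear points. That slope gives the fraction transported per minute. The blank lane simply confirms that exposed CueO is digested.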